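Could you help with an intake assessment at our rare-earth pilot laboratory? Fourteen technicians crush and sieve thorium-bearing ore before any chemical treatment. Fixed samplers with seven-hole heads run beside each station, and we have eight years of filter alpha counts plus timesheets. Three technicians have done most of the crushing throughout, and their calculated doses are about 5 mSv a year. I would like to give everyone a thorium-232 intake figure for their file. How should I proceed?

The usual approach multiplies station concentration by time and a default breathing rate, but nothing in it tests what anyone actually inhaled. It can run severalfold low, and people with matching records can have very different intakes. Your priority is to check those three technicians by bioassay.

1. Establish feasibility. Several years at 1 Bq/day gives roughly 0.2 mBq/day in urine and 20 Bq in the lungs. Urine ICP-MS detects 0.002–0.01 mBq/day, while lung counting needs about 10–30 Bq. The signal must also exceed dietary background, so measure unexposed colleagues.
2. Obtain several 24-hour urine collections each, because one is uncertain by a factor of about 1.6. Add lung counts if feasible.
3. Measure the dust's activity median aerodynamic diameter. Run current ICRP models for 1 Bq/day over each person's exposure, with that size, Type S absorption and nose breathing.
4. Divide each background-corrected measurement by its prediction to get Bq/day.
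5. Vary the assumptions. Particle size and mouth breathing can move intake two- to threefold. Slower dissolution raises urine-based estimates but barely affects lung-based intake.
6. Improve everyone's air figures with personal samplers validated for your dust. Seven-hole heads can miss half or more at 10 µm and above.
7. Weigh the filters. At loading L in mg/cm², the percentage of alpha counts lost is about 30.3L − 4.90L² + 0.283L³. Divide activity by (1 − loss/100).
8. Take arithmetic group means, review groups whose geometric standard deviation reaches 2.5, and sample the crushers repeatedly.
9. Multiply by hours and 1.2 m³/h for light work or 1.7 for heavy work. Divide by six for thorium-232, assuming chain equilibrium.
10. Compare both estimates over the same period. If a gap persists, examine sampling, grouping and respirator use, then reassess that person. Uncredited respirator use cannot explain higher bioassay results.

Whether the air corrections close the gap is untested, and your comparison will help you judge. Don't scale up everyone by one ratio. For low-dose staff, keep corrected air sampling.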